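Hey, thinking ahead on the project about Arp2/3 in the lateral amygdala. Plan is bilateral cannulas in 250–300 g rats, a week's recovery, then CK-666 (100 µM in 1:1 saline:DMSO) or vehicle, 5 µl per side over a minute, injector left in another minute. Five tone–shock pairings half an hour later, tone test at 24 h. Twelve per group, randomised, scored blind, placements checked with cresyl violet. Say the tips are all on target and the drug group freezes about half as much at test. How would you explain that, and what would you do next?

I'm tempted to say that Arp2/3 builds the branched actin needed for memory, but I keep returning to the 5 µl. That is about ten times a usual amygdala infusion. It is 5 cubic millimetres of fluid entering a nucleus of roughly 1 to 2, within one minute. It would reach the basal and central amygdala and neighbouring cortex and striatum, and flow back up the track. Cresyl violet showing good tips would not tell me where the drug acted.

I also expect injury from that pressure and 2.5 µl of DMSO per side. Vehicle rats share the insult, so it would not alone explain the difference, but the drug would be acting on compromised tissue.

I would read the halved freezing as CK-666 impairing learning or retention somewhere in or around the amygdala, without assigning it to the lateral nucleus. First I'd check whether 5 µl is a slip for 0.5. If not, I'd repeat with 0.3 to 0.5 µl over two minutes or more, minimal DMSO, a tracer, inactive CK-689 and off-site placements. If the deficit survives, I'd use shock reactivity and a short-term memory test to separate acquisition from consolidation.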